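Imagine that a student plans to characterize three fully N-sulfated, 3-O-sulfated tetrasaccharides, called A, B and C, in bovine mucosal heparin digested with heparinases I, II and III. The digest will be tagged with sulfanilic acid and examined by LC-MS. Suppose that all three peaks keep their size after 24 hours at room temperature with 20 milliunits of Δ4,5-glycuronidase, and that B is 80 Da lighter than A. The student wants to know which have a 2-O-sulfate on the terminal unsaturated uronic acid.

Question 1. What would the glycuronidase result establish about A, B and C?

Answer. It would leave all three unassigned. A terminal 2-O-sulfate does stop the enzyme, which makes it tempting to give each peak that group. In this system, however, most fully N-sulfated, 3-O-sulfated tetrasaccharides with a free 2-OH are also left intact. After a three-heparinase digestion, only around half of the resistant tetrasaccharide peaks can be expected to bear the sulfate. An absent 6-O-sulfate on the next residue and interference from the tag are possible contributors, but neither is proven.

Question 2. Which experiment should decide the matter?

Answer. The student should use Δ4,5 2-O-sulfatase, which removes the very group in question.

First, dilute 100 µL of tagged digest to between 300 and 500 µL with 5 mM sodium phosphate, pH 7.0. Second, add 20 milliunits of sulfatase and hold the mixture at room temperature for 24 hours. Third, analyze it by LC-MS alongside untreated and glycuronidase-treated portions, allowing for dilution. Fourth, verify both enzymes with species native to the digest: glycuronidase should eliminate ΔIIs-IIsglu, and sulfatase should convert ΔIs-IIsglu. Finally, match each peak that decreases with a product that increases and weighs 80 Da less. That paired change identifies a terminal 2-O-sulfate.

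Question 3. Suppose that both controls pass and that sulfatase makes A shrink, makes B grow correspondingly and leaves C unchanged. How should the peaks be reported?

Answer. A has lost a sulfate and become B. No new peak is needed, because the product often joins a species already in the digest. B thus has an unsulfated terminal 2-position despite its resistance to glycuronidase. C responds to neither active enzyme, which gives no grounds for placing a sulfate there. Report A as 2-O-sulfated, B as its counterpart with a free 2-OH, and C as probably having a free 2-OH.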